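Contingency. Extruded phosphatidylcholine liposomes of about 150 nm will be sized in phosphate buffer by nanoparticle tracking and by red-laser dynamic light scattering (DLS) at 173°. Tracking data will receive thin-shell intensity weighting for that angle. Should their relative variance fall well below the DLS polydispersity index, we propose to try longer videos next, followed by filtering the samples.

Both fallbacks assume that a mismatch arises in the measurement, although one result has been mathematically transformed. When a transformation discounts the smallest and largest values, it reduces the spread however good the data are.

At 90°, shell weighting probably acts this way: it typically leaves vesicle relative variance about 40% below the index and scarcely helps the means. Backscatter moves the favoured sizes downward, and its effect is untested, but you risk filtering away real liposomes to match an artificially narrow figure.

Make undoing the conversion your first fallback. Obtain the number-weighted distribution by iterative maximum likelihood, and compare its mean and relative variance with the cumulant diameter and index. Because your angle differs, evaluate both weightings on several preparations. If native values track DLS better, adopt them, and judge uniformity from native variance and the index together.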